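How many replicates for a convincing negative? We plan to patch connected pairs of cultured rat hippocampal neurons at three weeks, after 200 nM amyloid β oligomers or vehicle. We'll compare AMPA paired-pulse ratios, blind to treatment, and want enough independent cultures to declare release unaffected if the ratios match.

Best answer: Your calculation would concern a proxy that the treatment may influence by a second route. Replication shrinks random error, but leaves that sort of bias intact.

Here, oligomers might desensitize resting AMPA receptors, offsetting the drop in ratio expected from extra release. You could get a confident false negative. This is an unreplicated idea from slices, where labs disagree about desensitization's usual effect on the ratio, so in cultures it is a suspicion to test.

No sample size makes matching ratios proof of unaltered release. Your dose can raise release by roughly 40% in cultures, although higher doses can lower it in slices. Pilot FM1-43 or pHluorin imaging, and calculate replicates from its between-culture variance and the smallest change you care about. Reserve sister coverslips for supporting recordings, with desensitization blocked by 100 µM cyclothiazide in both groups, plus time-matched coverslips without it to measure the drug's own contribution.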